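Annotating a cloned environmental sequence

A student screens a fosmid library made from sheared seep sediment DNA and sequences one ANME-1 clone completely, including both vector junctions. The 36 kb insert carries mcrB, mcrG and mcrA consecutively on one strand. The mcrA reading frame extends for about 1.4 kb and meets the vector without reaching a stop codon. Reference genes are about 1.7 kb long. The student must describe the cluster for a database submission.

A hasty entry would list a complete 1.4 kb gene, wrongly implying that the organism makes a shortened protein. The ordinary explanation is correct here: the cloned DNA ends within mcrA, and the gene should be annotated as partial.

A similar length needs more investigation when an ANME-1 metagenomic bin has its only annotated mcrA away from mcrB and mcrG. That gene may be a second, truncated copy flanked by XerC/XerD-type integrases, while a remnant of the operon copy lies unrecognized at a contig end. In that setting, one searches the raw sequence following mcrG and examines the isolated gene's neighbors.

In this clone, mcrA directly follows mcrG and continues into the vector junction. Its position identifies it as the operon copy, and the physical end of the insert accounts for the missing bases. No unexplained sequence remains after mcrG, so standard annotation can proceed.

1. Confirm that reads support the vector junctions, and trim the vector from the sequence.
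2. Translate the three genes and align them with ANME-1 references. The McrA alignment should begin near the amino terminus and continue until the insert ends.
3. Annotate mcrB and mcrG as complete coding sequences, checking their start and stop codons.
4. Extend the mcrA feature to the last base of the insert and mark it as partial at its 3′ end. Do not label it a pseudogene or fill in the missing bases from a relative.
5. Describe the region as a predicted mcrBGA operon with mcrA interrupted by the clone boundary, and submit it with the clone identifier and sample source.

As with any single clone, the record describes only the DNA captured in the insert and makes no claim about gene counts across the genome. An overlapping clone is needed only if the remainder of the coding sequence is wanted.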